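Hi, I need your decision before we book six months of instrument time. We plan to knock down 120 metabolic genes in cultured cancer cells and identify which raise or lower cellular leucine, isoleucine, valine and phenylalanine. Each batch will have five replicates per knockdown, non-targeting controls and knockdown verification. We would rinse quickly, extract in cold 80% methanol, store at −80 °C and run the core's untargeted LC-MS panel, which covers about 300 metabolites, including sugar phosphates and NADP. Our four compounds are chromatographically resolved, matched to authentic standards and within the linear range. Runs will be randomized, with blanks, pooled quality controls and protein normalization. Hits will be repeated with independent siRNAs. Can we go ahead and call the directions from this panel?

Let's follow a sample from the dish to the detector and see whether anything could make a direction come out wrong.

The medium is rich in all four amino acids, so carryover is my first thought. But you rinse, and a small residue shared with the controls would mostly shrink differences. The rinse is also an amino-acid-free bath that could draw your compounds out of the cells. From what I know of LAT1, their main transporter in many cancer lines, it works by exchange, so a brief wash with nothing to swap in should cost little.

Then there is the methanol, which precipitates protein but may not stop every enzyme instantly. That could distort sugar phosphates or NADP, which turn over quickly or interconvert during handling. Your four compounds, though, are chemically stable and relatively abundant, and appreciable release from protein is unlikely in cold solvent or at −80 °C. The panel's fragile members don't weaken its robust ones.

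Could the electrospray mislead us? Whatever elutes alongside an amino acid competes with it for charge, and a knockdown could change that background. To reverse a real effect, however, it would need a large, knockdown-specific change at just that retention time. That is possible for an occasional hit, but nothing here suggests a systematic problem when you compare the same compound in the same cell background. Leucine and isoleucine are resolved, identities are confirmed, responses are linear, and randomization with pooled controls deals with drift.

The transfection itself disturbs membranes and endosomes, but the non-targeting controls get that too, and independent siRNAs address off-target effects. Finally, a knockdown that slows growth leaves less material, which protein normalization handles. If slower growth also changes the amino acid pool per unit of protein, that is a real consequence of the knockdown, and you are asking for direction rather than mechanism.

None of these gives me a reason to change the design. I'm confident you can call increases and decreases for these four compounds from this panel, so book the time and run it as planned.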